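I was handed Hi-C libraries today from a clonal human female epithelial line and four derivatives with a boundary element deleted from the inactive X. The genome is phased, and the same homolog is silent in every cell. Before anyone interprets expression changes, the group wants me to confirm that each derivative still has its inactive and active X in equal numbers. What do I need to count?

Total coverage is tempting, but contacts within a chromosome can overstate the inactive X. Dividing by the parent won't rescue me, since the deletion could enlarge that bias. So I'll keep only pairs linking different chromosomes, exclude those linking the two Xs, and assign each end by its own variants. For each library, I'll divide inactive-X counts by active-X counts, then by the pooled haplotype ratio of the balanced autosomes. The evidence for this comes from a few mouse lines, so I'll check my answer against genomic DNA.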